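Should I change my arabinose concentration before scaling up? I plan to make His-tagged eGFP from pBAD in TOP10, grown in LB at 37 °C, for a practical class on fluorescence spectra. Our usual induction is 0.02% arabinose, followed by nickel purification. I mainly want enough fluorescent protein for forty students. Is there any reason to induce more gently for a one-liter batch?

Stay with 0.02% and grow your liter as usual.

There is a similar setup in which gentler induction can matter a great deal. The far-red protein smURFP has to pick up biliverdin, supplied by a co-expressed heme oxygenase, and strong induction can leave most of its chains without any. For that protein, tenfold less arabinose can improve loading severalfold, although the support for that figure is slim.

You are making eGFP, however. It builds its chromophore from three of its own amino acids, needing only to fold and react with oxygen. There is no separate pigment to load, so cutting the inducer for that reason would probably just cost you protein, and adding biliverdin would accomplish nothing.

Shake the culture in a roomy flask so that it stays aerated, purify the soluble fraction on nickel resin, and exchange it into your class buffer. Take the routine spectrum, looking for the absorbance peak near 488 nm, then divide the stock into aliquots for your students.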